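An amyloid researcher would naturally assume that protein clusters silenced by an inhibitor of cluster formation on fibrils must have formed on fibrils. Yet the inhibitor can also neutralise finished clusters made from free protein, which are then assigned the wrong origin. Any reagent with two consequences invites us to book both under its advertised action.

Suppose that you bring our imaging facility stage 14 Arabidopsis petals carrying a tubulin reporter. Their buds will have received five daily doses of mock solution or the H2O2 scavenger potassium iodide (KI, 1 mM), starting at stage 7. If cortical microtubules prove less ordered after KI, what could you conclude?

Here too, a single reagent is being asked to identify a cause, so anything else it changes will be counted in. KI corresponds to the inhibitor, H2O2 to the fibril route, and superoxide to the overlooked clusters. You could blame peroxide loss for disorder that superoxide helped to produce.

Repeated KI can raise the superoxide signal in mature petals, so it cannot be assumed simply to lower reactive oxygen species. Unlike the amyloid case, the mechanism is unknown, and findings differ between labs, so we ask users to check their own material.

Bring reporter-free plants treated alongside. Stain sibling petals for 30 minutes with either 40 µM dihydroethidium for superoxide or 10 µM CM-H2DCFDA for H2O2. Set the first dye's gain on KI petals, which you should expect to be brighter, and the second's on mock, then lock both. If the signals move oppositely, describe the disorder as accompanying lower H2O2 and higher superoxide, without assigning it to either.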